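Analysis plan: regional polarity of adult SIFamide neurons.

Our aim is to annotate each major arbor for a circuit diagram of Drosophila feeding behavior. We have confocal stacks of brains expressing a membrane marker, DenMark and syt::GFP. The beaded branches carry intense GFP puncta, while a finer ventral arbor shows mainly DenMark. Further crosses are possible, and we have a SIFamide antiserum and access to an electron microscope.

The ventral arbor will remain "input, synaptic output unresolved" until a second vesicle reporter has been tested. In peptidergic neurons, syt::GFP can chiefly follow dense-core vesicles and overlook synapses that use small clear vesicles. The beaded branches will not count as a positive control, since peptide stores could explain their brightness.

We will first trace single-cell clones to exclude overlap between cells. We will then compare nsyb::GFP with SIFamide staining in every region, using these provisional assignments:

- DenMark with nsyb::GFP but no peptide indicates input plus synaptic output, even without syt::GFP.
- All labels together indicate a mixed arbor that also releases peptide.
- Peptide-rich beads lacking DenMark indicate peptide release, possibly non-synaptic.
- DenMark with both vesicle reporters negative indicates input.

Where the reporters disagree, serial-section immunogold electron microscopy must show clustered clear vesicles or a dense bar facing a postsynaptic thickening before we enter a confirmed output. This also tests whether the reporters' apparent preferences, inferred from a single cell class, apply to ours.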